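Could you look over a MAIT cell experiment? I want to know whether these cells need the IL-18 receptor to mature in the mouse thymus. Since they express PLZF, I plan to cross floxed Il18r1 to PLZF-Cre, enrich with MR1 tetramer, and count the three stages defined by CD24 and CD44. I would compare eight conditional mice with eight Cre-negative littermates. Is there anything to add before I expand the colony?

Add a small pilot that shows when IL-18Rα disappears. In the related iNKT lineage, PLZF-Cre removes Il2rb late and incompletely, leaving some receptor and normal populations, although the germline knockout is badly depleted. Whether your cross does the same is unknown, and counts alone would not tell you.

Stain IL-18Rα at each MAIT stage in a few mice of each genotype, alongside a fluorescence-minus-one background control. Pool thymi within a genotype if cells are scarce. For every stage at which controls clearly express the receptor, calculate the fraction remaining from fluorescence intensities:

(conditional − background) / (same-stage control − background)

Look at the histograms too, because a low median can conceal a fully positive minority.

If nearly all cells lack the receptor before the final maturation step, expand the colony and treat the cross as a knockout for that step. If receptor lingers, normal counts would show only that partial loss is tolerated. In that case, try mixed Il18r1-null and wild-type marrow chimeras before spending mice on the larger cohort.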